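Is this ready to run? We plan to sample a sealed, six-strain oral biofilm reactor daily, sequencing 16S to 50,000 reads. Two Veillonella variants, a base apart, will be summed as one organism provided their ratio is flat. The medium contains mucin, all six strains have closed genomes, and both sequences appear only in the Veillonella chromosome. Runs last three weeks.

Best answer: A one-base difference suggests sequencing error, but both sequences are in a finished genome. Your rule does resemble a risky inference, that signals moving together have one source. In a real mouth, different organisms can hold a constant ratio, probably through shared habitat or dependence, and merging them erases one.

That mistake requires a second organism able to supply one of the sequences. You know every member of your community, and only one carries either variant. It carries both, so their shared cell is established independently of the ratio, and there is no second Veillonella strain to shift the balance. Sum the two variants and run it as planned.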